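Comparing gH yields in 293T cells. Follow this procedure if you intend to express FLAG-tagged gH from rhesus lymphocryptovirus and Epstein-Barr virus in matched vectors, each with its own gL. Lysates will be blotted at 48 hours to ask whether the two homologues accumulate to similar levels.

1. Align the translated rhesus virus design with PX501811 at about residue 614. RefSeq NC_006146.1 carries a small in-frame difference there from this clone of the same strain, and overall percent identity hides it.
2. Record which version you have. RefSeq gH is reported to express far more weakly from mammalian constructs, so a faint band need not reflect a species difference.
3. Use PX501811 gH for the first comparison, to avoid starting with that reported handicap. Its yield relative to the human virus protein remains an open question, so measure that ratio from the FLAG bands.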